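A result expressed against a reference changes whenever the reference does. If the process under study reaches both quantities, an effect can be invented or lost.

Collagen stretch, for example, is reported as the percentage increase in a repeating spacing measured with X-rays. Treating tendon with methylglyoxal shortens the starting spacing. Treated fibrils then seem far more extensible, even if they finish at exactly the same spacing as controls.

Similarly, cell biologists divide the phosphorylated form of the enzyme GSK3β by its total amount. The inhibitor CHIR99021 can lower that total, for unknown reasons, raising the ratio with no gain in phosphorylated protein. In both cases, movement in the supposed constant is credited to the other measurement.

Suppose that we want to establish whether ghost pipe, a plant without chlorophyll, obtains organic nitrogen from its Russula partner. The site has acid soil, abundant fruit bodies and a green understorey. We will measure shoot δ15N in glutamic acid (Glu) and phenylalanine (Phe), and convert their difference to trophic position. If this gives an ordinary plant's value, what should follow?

Like the starting spacing and the enzyme total, Phe is trusted to stay put, and any rise in it will be read as a shortfall in Glu. The analogy cannot tell us whether it does rise. The few direct comparisons in such plants place it 11–20‰ above the fungus, probably because deamination leaves heavier Phe behind, while Glu hardly shifts. This cancels the Glu enrichment inherited from the fungus and falsely suggests inorganic nutrition.

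Since Phe does not preserve its source's value, the next step is to take the difference apart. In replicate 2 × 2 m plots, collect young, fungus-free shoots, Russula tissue and several autotrophs. For each amino acid, subtract the plot's autotroph mean from the shoot value, then calculate shoot minus fungus. Uptake is supported when both enrichments over autotrophs clearly exceed the variation among those references, and Phe shows the larger gain over the fungus.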